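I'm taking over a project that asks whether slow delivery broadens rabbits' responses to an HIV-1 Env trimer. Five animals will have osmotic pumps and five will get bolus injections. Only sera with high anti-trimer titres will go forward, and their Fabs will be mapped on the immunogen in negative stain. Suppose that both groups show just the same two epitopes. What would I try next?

Failed immunisation is the obvious fear, but the titre requirement excludes it. What remains is that I'd be judging diversity through one window. If that window mostly shows the leading binders, as it probably does, a varied mixture and a simple one can look alike.

Any extra specificities from the pumps might well be minor ones, so I could abandon a delivery method that works. An immunogen's own map can omit antibodies, notably at conserved gp41 sites, which show up on a related trimer.

My next move would be to return to the same Fabs, so I'll reserve at least 2 mg each. I'd remap animals from both groups on a stable, native-like heterologous trimer that their sera recognise, using 15 µg with 0.5–1 mg Fab overnight and matching the original purification and particle counts. Then I'd add each rabbit's new epitopes to its original ones, and compare pump with bolus on both the separate maps and those totals.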